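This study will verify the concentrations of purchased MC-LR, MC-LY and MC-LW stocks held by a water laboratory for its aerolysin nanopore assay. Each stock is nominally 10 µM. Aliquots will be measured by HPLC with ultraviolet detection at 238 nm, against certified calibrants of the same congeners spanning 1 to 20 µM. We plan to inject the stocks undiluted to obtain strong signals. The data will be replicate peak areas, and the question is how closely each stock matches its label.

Most analysts would inject the micromolar stocks directly and read their concentrations from calibration lines, and that is the right approach here.

These concentrations would be troublesome inside a wild-type aerolysin recording in 4 M KCl. There, 2 µM MC-LR, or just 50 nM MC-LY or MC-LW, produces two-level blockades that often do not clear. This study, however, measures ultraviolet absorbance after chromatography. No nanopore is involved, so those loading limits do not apply. Diluting to tens of nanomolar would only sacrifice signal.

The analysis will proceed as follows.

1. We will run a solvent blank and the certified calibrants, using the same injection volume and chromatographic conditions as for the stocks.

2. We will fit peak area against concentration separately for each congener, since their responses need not be equal. The model is area = slope × concentration + intercept. We will inspect the residuals to confirm linearity across the calibration range.

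3. We will inject replicate aliquots of each undiluted stock, with blanks between stocks to reveal carryover. Each peak will be matched to its calibrant by retention time and examined for shoulders or overlap before integration.

4. We will calculate concentration as (area − intercept) / slope, and confirm that each result lies within the calibrated range.

5. We will reinject a calibrant at the end of the sequence to check for drift in the detector response.

6. We will report each mean concentration with its uncertainty, including contributions from the calibrant, the fit and the replicate injections. Agreement with the label will be expressed as 100 × measured concentration / nominal concentration.

The verified values will later be used to prepare the nanomolar solutions needed on the nanopore rig. For the present measurement, the nominal 10 µM lies well within the calibration range, and the stocks will be injected undiluted as planned.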